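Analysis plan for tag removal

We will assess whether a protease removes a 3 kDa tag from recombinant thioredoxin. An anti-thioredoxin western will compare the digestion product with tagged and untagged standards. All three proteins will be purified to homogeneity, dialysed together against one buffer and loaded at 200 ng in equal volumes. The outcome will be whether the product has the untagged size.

Compare the product directly with the two pure standards. Position becomes misleading when a protein's surroundings alter its migration, as when E. coli whole-cell lysate slows CfaB relative to purified CfaB. Here every lane contains purified protein in the same buffer at the same load, so cellular material, buffer and loading cannot produce an offset between them. We will run the product between the standards, score a band level with the untagged standard as cleaved, and score a band level with the tagged standard as uncleaved.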